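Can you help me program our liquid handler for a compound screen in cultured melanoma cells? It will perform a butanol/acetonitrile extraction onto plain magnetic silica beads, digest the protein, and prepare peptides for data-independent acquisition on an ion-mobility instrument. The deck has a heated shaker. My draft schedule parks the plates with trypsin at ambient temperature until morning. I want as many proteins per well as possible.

Replace the overnight pause with the complete rapid digest. Dispense the supplier's buffer containing 5 mM TCEP and 20 mM chloroacetamide, add heat-stable trypsin at 1:25 enzyme:protein, and program 60 °C, 1,000 rpm and 60 minutes.

For cultured cells on silica, this identifies about 25–30% more proteins than your drafted digest. That figure rests on one cell line, so check your own gain with equally loaded replicate wells. Missed cleavages will rise, but they don't measure undetected proteins. Judge plates by identifications and sequence coverage, and schedule the rapid digest.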